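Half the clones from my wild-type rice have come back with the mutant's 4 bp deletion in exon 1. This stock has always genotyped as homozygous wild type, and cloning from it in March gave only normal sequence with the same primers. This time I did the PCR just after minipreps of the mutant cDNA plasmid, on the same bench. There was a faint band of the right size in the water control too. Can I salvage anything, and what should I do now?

This is almost certainly carryover of the mutant plasmid into your PCR, given the minipreps, the band in the water and the clean result in March. Your rice stock is very unlikely to have changed.

You can keep the plants, and any RNA or cDNA that stayed closed that day. Discard the PCR product and ligation, and don't use the clone ratio as data. If you just need a wild-type clone, use one from March. A normal clone from this batch is also usable if you sequence the whole insert, since mixed templates can give chimeras.

Replace the water, primer dilutions, buffer, dNTPs and any opened enzyme. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it ten minutes and rinse, because ethanol won't destroy DNA. Repeat the PCR elsewhere with filter tips and pipettes that never handle plasmid, including two water controls, and sequence the product directly before cloning.

If the water still gives a band, replace the primer stocks. If it is clean but the deletion persists, your template is probably contaminated, so extract afresh. Should any doubt remain about the plant, genotype fresh leaf DNA with one primer in an intron, which cannot amplify the cDNA plasmid. In future, set up PCRs before doing minipreps.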